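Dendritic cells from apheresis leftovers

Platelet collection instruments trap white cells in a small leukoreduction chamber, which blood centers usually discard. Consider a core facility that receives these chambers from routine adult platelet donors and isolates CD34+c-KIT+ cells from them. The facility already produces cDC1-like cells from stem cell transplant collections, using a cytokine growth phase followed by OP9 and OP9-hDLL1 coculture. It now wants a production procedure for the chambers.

The donor's treatment matters more than the collection instrument. Platelet donors are not mobilized, so their progenitors may neither multiply in feeder-free medium nor thrive on OP9 stroma.

The facility should therefore omit the growth phase and substitute human marrow mesenchymal stromal cells for parental OP9. The human cells presumably sustain proliferation, while OP9-hDLL1 delivers the Notch signal. Total expansion is on the order of 100-fold, roughly tenfold above the all-mouse layer, and cDC1-like cells are more frequent.

Each well of a round-bottom 96-well plate receives 2,250 human stromal cells (irradiated at 16 Gy) and 750 OP9-hDLL1 cells (30 Gy). After 24 hours, loose feeders are washed off and 1,000 progenitors are added. The medium is IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. Cytokines, in ng/mL, are FLT3L 100, SCF 5, TPO 5, GM-CSF 5, IL-7 1 and M-CSF 0.5. Half is renewed every six to seven days until harvest at two to three weeks.

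Evidence is limited and laboratories disagree, so validate the change by running one chamber's progenitors on both layers and comparing gated yields.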